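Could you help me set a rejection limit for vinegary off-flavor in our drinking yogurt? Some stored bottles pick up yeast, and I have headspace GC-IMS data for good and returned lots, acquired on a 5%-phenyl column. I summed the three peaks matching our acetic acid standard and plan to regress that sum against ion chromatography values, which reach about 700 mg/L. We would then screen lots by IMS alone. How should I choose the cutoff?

Establish what that sum measures before fitting anything. Your acid levels may be undetectable by IMS, and ethyl acetate plus diacetyl could supply all three peaks. This varies between instruments, so run each of the three standards on yours. Next, spike yeast-free yogurt to at least 700 mg/L acetic acid at the returned lots' pH. If the peaks don't respond, base the acid cutoff on ion chromatography and provisionally rename peaks matching the other standards. Where diacetyl overlaps the acid, try a polar column or a drift tube around 120 °C, and repeat the spike before calibrating.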